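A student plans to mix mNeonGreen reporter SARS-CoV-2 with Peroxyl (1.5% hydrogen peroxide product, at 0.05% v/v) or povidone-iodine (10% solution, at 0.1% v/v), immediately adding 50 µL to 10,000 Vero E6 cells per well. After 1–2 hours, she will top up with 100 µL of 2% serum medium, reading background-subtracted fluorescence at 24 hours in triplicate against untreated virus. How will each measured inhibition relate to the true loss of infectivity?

We get green fluorescence only when infectious virus meets a cell healthy enough to support it. Here the antiseptic goes onto the cells with the virus and is never removed. They receive the starting dose for one to two hours, then a threefold dilution of whatever remains.

Is that enough to hurt them? Taking the percentages as dilutions of the products, we have 0.00075% hydrogen peroxide, or roughly 220 µM. That is about 11 nmol per well, or 1 pmol per cell, a substantial oxidative load for so few cells. Catalase and any pyruvate in the medium will remove some, but injury is plausible, and Peroxyl's other ingredients come along too. Meanwhile, this is thousands of times below disinfectant peroxide concentrations, so we expect little direct viral inactivation.

For povidone-iodine, we have 0.01%, or 100 µg/mL, containing roughly 10 µg/mL of available iodine. Dilute iodine can inactivate virus, but it also attacks cell proteins and membranes. Medium components may quench it, although that would protect the virus as well. With immediate addition, any iodine still active reaches the cells, and the later serum cannot undo the damage. Losing half the cells' productive capacity would look like roughly 50% inhibition even with every virion intact. Neither background subtraction nor untreated virus reveals this.

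We should therefore expect both measurements to overstate the true loss of infectivity. Peroxyl's apparent inhibition is likely to be mostly cell injury, while povidone-iodine's may combine injury with real inactivation in proportions that need testing. She should run antiseptic-only wells on the same schedule, checking viability and morphology. To measure inactivation itself, she should neutralise or remove each antiseptic after a defined contact time, and confirm that the neutralised mixture still lets cells support untreated virus normally.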